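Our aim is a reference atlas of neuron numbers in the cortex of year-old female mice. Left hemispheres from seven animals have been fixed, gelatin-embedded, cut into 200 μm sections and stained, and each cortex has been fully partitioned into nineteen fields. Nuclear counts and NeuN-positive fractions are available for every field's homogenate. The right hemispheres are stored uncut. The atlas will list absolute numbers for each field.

Field totals alone may run a quarter or more low, since sectioning and microdissection can lose nuclei unnoticed, even without washes. We will therefore homogenize each right cortex whole, with matched anatomical limits. Its count divided by the left-side sum will give that mouse's multiplier, which will be applied to all nineteen fields before averaging. We assume equal hemispheres and uniform proportional loss. Where the right side cannot be counted, we will substitute 1.4, marked as a borrowed and weakly established value spanning at least 1.25-1.6. Raw counts and multipliers will accompany the atlas.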